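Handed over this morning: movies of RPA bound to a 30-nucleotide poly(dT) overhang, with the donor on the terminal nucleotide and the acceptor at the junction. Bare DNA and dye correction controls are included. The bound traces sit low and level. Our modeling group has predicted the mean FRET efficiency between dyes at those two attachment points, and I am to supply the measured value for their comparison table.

Do I need more constructs? I would if I were claiming that the overhang never loops, since its tip could approach the duplex away from the acceptor while the signal stayed low. Then I would move the acceptor inward a few base pairs at a time. But the table concerns exactly the pair that was labeled, and an approach elsewhere cannot make that measurement wrong. One placement is enough. I'll apply the usual corrections, exclude bleached frames, and send the mean efficiency with its uncertainty, the label positions, and the frame time.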